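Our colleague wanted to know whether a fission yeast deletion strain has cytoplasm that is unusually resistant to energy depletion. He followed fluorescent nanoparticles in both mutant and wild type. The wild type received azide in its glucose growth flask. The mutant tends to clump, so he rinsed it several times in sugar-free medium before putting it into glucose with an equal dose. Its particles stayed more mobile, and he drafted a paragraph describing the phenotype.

Repeat the experiment with both strains receiving azide by the same route, ideally testing both routes on the same day. At present, genotype and handling change together. In budding yeast, a sugar-free wash beforehand can roughly halve the slowing caused by azide, so rinsing alone could produce this apparent resistance. Direct addition acidifies the cytosol more strongly, which is a likely but unproven reason. Whether fission yeast behaves alike needs checking, and the repeat will show that.

Split each culture. Dose one portion directly, and wash another about five times before resuspending it in glucose with azide. Keep untreated, starved and washed-then-refed portions too, with medium pH and exposure time held constant. For each strain and route, fit the slope K over the first ten lags of the ensemble mean square displacement and report 1 − K(treated)/K(untreated).

He should also measure ATP, cytosolic pH and cell volume, because equal doses do not guarantee equal internal conditions. A difference that persists under identical handling is a phenotype, although it could still reflect pH control rather than ATP-driven motion.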